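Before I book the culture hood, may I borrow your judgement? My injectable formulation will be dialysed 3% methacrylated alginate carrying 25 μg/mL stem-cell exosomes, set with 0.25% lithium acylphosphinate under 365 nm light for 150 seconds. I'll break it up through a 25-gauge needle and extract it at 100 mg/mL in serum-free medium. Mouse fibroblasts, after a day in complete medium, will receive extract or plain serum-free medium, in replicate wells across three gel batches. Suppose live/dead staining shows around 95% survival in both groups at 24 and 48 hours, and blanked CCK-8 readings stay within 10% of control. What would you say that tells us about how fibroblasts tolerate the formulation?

I start from what extract testing was designed for: solid plastics and similar device materials, whose soluble residues can enter the medium while leaving it fit to support cells. Your gel is mostly water and is broken into fragments, so small residues should escape readily. It is also already hydrated and should leave plenty of medium to collect. Alginate can bind some calcium, but depletion severe enough to matter should reduce attachment and the CCK-8 signal, which you would have seen.

I do wonder whether leftover initiator or free polymer could harm the cells while the exosomes conceal the damage. Even if all the initiator survived illumination and escaped, the roughly tenfold dilution would give about 0.025%, or a little under 1 mM, which fibroblasts generally tolerate without further irradiation. Dialysis should have removed most small methacrylation residues, and soluble alginate is fairly benign. The exosomes could reach only about 2.5 μg/mL. They would have to cancel substantial toxicity in both membrane integrity and metabolic activity, at both times and across three batches, which I find unlikely. An exosome-free gel would be needed to attribute effects to an ingredient, but your question concerns the whole formulation.

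I also consider whether serum withdrawal blunts the comparison. It slows division, so a subtle effect on proliferation could be missed. However, both groups share that condition, the controls remain 95% viable, and any substantial loss of dead cells during staining should also show up as lower CCK-8 readings.

I would read this as good evidence that the fibroblasts tolerate what leaches from your formulation, with no appreciable cytotoxicity over 48 hours at 100 mg/mL extraction. Readings within 10% of control sit comfortably above the customary threshold of 70% of control. Direct contact and longer exposure remain separate questions, but I would book the hood.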